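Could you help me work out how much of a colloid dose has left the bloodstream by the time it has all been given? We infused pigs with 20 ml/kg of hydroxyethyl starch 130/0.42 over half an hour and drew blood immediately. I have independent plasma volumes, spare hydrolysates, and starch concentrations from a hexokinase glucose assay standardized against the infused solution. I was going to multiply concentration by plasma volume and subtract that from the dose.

Reassay your hydrolysates and infusate standards with o-toluidine first, then calculate loss as dose minus o-toluidine concentration times plasma volume. Hexokinase misses hydroxyethylated glucose, whose share of circulating starch has already made most of its rise when infusion ends. Your calculation would therefore count some circulating starch as lost. O-toluidine detects substituted units too, and should read roughly 15–30% higher, both immediately and through four hours. That range rests on limited pig data for one product, so measure your own samples instead of applying it as a correction.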